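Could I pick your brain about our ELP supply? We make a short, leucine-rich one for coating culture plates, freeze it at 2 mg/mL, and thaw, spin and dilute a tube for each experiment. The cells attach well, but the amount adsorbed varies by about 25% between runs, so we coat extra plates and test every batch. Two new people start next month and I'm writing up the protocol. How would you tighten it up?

I'd look first at the thaw and spin. A short, leucine-rich ELP can aggregate during freezing or warming and stay aggregated even on ice, so each spin may remove a different amount, leaving you diluting from less than 2 mg/mL.

Specify single-use aliquots in low-binding tubes, thawed on ice, bath sonicated on ice for 30 minutes to break up aggregates and spun at 4 °C. Then measure the supernatant concentration and dilute from that number with cold buffer. Use A280 if it has tryptophan or tyrosine, or otherwise A205 in a compatible buffer. Fix the plate type, volume, coating time, temperature and washes too.

Not every such ELP behaves this way, so first compare concentrations before and after spinning for three tubes, each split and tested with and without sonication. Keep that step if it improves recovery. If they're steady either way, check coating temperature and the adsorption assay's own repeatability. Keep testing batches until several runs agree, including the newcomers', then drop to spot checks.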